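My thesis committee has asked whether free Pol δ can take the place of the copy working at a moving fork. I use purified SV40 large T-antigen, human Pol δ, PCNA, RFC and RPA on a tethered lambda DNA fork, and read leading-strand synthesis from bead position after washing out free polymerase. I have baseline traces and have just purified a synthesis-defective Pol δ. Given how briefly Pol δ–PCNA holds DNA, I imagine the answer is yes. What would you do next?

The natural first move is to flow in the defective enzyme and expect shorter runs. You may get longer ones. T-antigen binds Pol δ tightly and extends its stay from seconds to minutes, and additional polymerases may stabilize the hexamer while the resident keeps working. A comparison with buffer alone mixes that benefit with any displacement.

1. Make sure that your mutant lacks exonuclease activity as well as synthesis.
2. Collect traces with no free polymerase, with active Pol δ and with the mutant. Start both proteins at 30 nM, then raise them together. Put most of your effort here. Shorter runs with mutant than with active enzyme suggest exchange, while the same gain with both suggests stabilization independent of catalysis.
3. Tabulate continuous runs and total distance separately. Count three or more seconds below 10% of the mean rate as a pause. Measure resolution on tethers that never move, and drop unresolved bins before fitting exponentials. Expect runs of only a few hundred bases, which may lie close to that limit.
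4. Give the mutant to T-antigen without active polymerase, and see whether it unwinds farther. That would support stabilization. Unwinding proceeds at about 1 bp/s and synthesis several times faster, so use speed to tell them apart.
5. Search the mutant traces for synthesis resuming after a pause. With no active enzyme in solution, this indicates that the original Pol δ remained.
6. Build forks with the mutant, wash, and offer active enzyme. If they stay silent, exchange is unlikely.
7. Take bulk time points with saturating mutant. If strands elongate normally and then stop around your unchallenged single-molecule total length, the mutant can compete, but probably enters only after spontaneous dissociation.

Tell your committee that an absence of shortening is firmer evidence than the size of any gain. These tests infer extra polymerase binding without observing it, and they leave open displacement on the lagging strand or above your highest concentration.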